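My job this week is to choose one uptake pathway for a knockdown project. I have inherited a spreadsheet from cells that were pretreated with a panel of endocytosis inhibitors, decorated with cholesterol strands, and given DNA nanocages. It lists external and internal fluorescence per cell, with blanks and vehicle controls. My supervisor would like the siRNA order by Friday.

Choosing the drug with the dimmest interior could send us after an attachment problem. I expect external fluorescence to be down too, since pretreatment can weaken binding despite cholesterol anchors. I will subtract blanks and express each channel as a fraction of its vehicle value. A pathway makes my shortlist if its drug lowers the internal fraction well below the external one, while matching falls leave it unproven. This screen is rough and little tested, so before ordering I will compare uptake with vehicle cells given fewer cages to match surface binding.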